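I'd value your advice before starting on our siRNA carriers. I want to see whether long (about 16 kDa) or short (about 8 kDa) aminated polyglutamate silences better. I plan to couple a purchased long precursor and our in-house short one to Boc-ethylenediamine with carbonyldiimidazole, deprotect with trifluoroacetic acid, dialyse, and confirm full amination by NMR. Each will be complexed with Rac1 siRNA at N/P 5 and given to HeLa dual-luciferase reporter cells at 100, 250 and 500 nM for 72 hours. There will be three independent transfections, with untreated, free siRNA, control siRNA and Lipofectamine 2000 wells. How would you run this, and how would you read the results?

Let's draw the two routes side by side and ask what could differ at the end apart from length. One precursor is purchased and one is homemade, so we might worry that we are really comparing batches. To produce a convincing silencing gap, though, the difference would have to alter charge, complex formation or toxicity appreciably. Both chains get the same side group, NMR checks conversion, and dialysis removes small reagents. End groups are only a few percent of the material at most. Counterions and water could shift the true N/P, but weighing both as the same dried salt should keep that error small. Batch effects remain possible, but we have little reason to expect them to dominate.

Next we ask whether the lengths stay distinct, since amination by NMR doesn't tell us that. It would take substantial chain scission or selective dialysis loss to erase a twofold difference. That is unlikely with mild coupling, brief deprotection and a membrane cutoff well below 8 kDa, and size-exclusion chromatography of the products will give us the sizes to report.

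So we can run it as planned, processing both polymers in parallel. At N/P 5, they deliver the same amount of amine, with roughly twice as many short chains. We confirm complexation by gel shift and record particle size and zeta potential. We then divide the Rac1 reporter signal by the internal luciferase and normalise to control siRNA on the same polymer at the same dose, checking viability particularly at 500 nM. Free siRNA should do little, and Lipofectamine should silence strongly. The better carrier is the one giving more specific knockdown at tolerated doses. We would modestly favour the long chain, because more contacts per chain should stabilise its complexes. A consistent gap is reasonably read as a length effect for this pair, while overlapping curves would mean no detectable advantage under these conditions.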